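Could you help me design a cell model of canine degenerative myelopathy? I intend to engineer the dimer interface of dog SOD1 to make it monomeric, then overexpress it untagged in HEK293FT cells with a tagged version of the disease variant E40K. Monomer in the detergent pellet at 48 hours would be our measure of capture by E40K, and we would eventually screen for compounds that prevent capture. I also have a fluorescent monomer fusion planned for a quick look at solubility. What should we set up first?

A quick positive could credit E40K with pelleting that happens in its absence, and your screen would then pursue the wrong process. Overexpressed human and mouse F50E/G51E monomers both pellet unaided, the human one about as heavily as A4V by 48 hours. Human fluorescent fusions nevertheless look soluble. Your dog construct may or may not follow suit, and microscopy cannot decide it.

Begin by expressing the exact untagged dog monomer alone, beside wild-type dog SOD1 and human A4V. Use the screen's cells, DNA dose, detergent and harvest time, and compare pellet-to-supernatant ratios over three repeats.

A baseline near wild type that rises with E40K, at equal total DNA, gives you a readout of induced insolubility. If the baseline is high, try less plasmid and retest, as the problem could persist. Keeping such a construct means measuring it with and without E40K at 24 and 48 hours, with no fixed subtraction, and showing association independently.

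Hold off on ordering the compound library until the dog monomer has been fractionated alone.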